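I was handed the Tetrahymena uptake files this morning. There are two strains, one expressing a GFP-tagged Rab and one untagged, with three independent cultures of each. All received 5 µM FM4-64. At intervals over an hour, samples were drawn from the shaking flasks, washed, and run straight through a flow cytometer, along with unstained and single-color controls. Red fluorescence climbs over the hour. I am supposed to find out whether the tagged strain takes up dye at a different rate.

A rising FM4-64 signal in this organism makes me think about where the dye is going. Cells immobilized for microscopy can develop what look like multivesicular phagosomes, which accumulate it. That gets worse with time under a coverslip, particularly in polyethylene oxide. If these were mounted cells, I would look through the red channel and accept only those largely free of such bodies.

These samples went from shaking flasks to the cytometer, though. The cells were never immobilized, so that cause is absent and I have no reason to add a visual screen or drop the late samples. I can read the rise as ordinary uptake.

I will gate out debris and doublets consistently, compensate for GFP spillover, and take the median red fluorescence of each sample. After subtracting the matching unstained background, I will plot each culture against labeling time and fit a slope to the early, roughly linear portion. Bright cells stay in. Then I will compare slopes between strains, treating each culture as one replicate and checking scatter for signs of a difference in cell size.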